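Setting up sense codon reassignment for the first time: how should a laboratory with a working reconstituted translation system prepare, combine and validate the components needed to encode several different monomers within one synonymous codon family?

I'd start by splitting one family, such as valine, two ways. Use a system lacking tRNA, that amino acid and its synthetase, then add back only the tRNAs your reporter needs. Hyperaccurate S12 ribosomes help, as even transcripts misread.

Transcribe and gel purify all the family's tRNAs, choosing minimally overlapping codon preferences. Native isoacceptors mixed in can invade the weaker transcripts' codons, even on these ribosomes. Refold and charge each separately, typically using 25 µM each of tRNA and flexizyme with 5 mM activated monomer on ice. Check acylation by acid PAGE, using a microhelix to optimise times. Store pellets at −80 °C and dissolve in 1 mM sodium acetate, pH 5.2, just before use.

Translate for 30 minutes at 37 °C with 10 to 15 µM of each charged tRNA. Test each codon against the complete mixture by LC-MS, including tRNA omission controls, and watch A-ending codons closely. Rebalance before adding a third monomer, raising any tRNA that loses its codon toward 30 µM.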